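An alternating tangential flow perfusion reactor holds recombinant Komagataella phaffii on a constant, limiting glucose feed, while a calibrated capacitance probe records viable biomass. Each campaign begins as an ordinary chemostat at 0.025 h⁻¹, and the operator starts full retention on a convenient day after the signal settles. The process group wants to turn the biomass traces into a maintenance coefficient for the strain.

Let D be perfusion rate, CS feed glucose concentration and X viable biomass. Almost all glucose is consumed, so specific uptake is D × CS/X. It pays for growth at rate μ, maintenance mS and production qP:

D × CS/X = μ/YXS + mS + qP/YPS,

where YXS and YPS are maximum yields. With death rate kd, estimated from viability samples, dX/dt = (μ − kd)X. Substitution gives

dX/dt = YXS[D × CS − (mS + qP/YPS)X] − kdX.

Fit this to each campaign. With negligible death and production, X approaches D × CS/mS.

Nothing in this balance makes mS a constant of the strain. Five volume changes leave exp(−5), under 1%, of the original medium, but say nothing about how cells will adapt. About a week more of slow chemostat growth can nearly double mS, roughly halving the plateau, and lower viability, despite adding few generations.

The switch day must therefore be fixed. Confirm steady state, switch at about seven volume changes (280 hours), and analyze longer campaigns separately. That target rests on limited evidence, so check it with replicates at two or more durations.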